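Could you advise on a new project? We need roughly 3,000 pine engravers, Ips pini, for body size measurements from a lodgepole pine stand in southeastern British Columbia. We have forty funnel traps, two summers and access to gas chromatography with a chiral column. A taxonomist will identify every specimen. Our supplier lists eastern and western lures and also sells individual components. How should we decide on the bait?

The usual fear is that similar Ips species will contaminate the sample, but your taxonomist takes care of that.

What concerns me is that a catalogue divides a continent into two, while the signals of real populations need not respect that line. If a manufactured scent differs from the one used locally, it may attract only a fraction of the insects available, and nothing in the cup reveals how many stayed away.

Pine engravers vary geographically in the proportions of the two mirror-image forms of ipsdienol, so either product might fit your stand badly. You could spend both summers falling short and blame low numbers. I can't predict that, but it is worth checking. For New Brunswick spruce beetles, a blend of MCOL, seudenol and spruce terpenes outcatches the established regional lure several times over, probably because it follows local production, and it does so without the classic component, frontalin.

Let your own beetles supply the candidates. Collect volatiles from local males boring into pine, and measure the ipsdienol proportions and accompanying compounds. Mix blends to match, and include versions that omit each standard ingredient in turn, however well known it is. In the first summer, compare these with both commercial lures in randomized complete blocks, ideally ten, with traps at least 15 m apart and any host odour held constant. Use the winner throughout the second summer, dividing the number of beetles still needed by its catch per trap to decide how many traps to hang.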